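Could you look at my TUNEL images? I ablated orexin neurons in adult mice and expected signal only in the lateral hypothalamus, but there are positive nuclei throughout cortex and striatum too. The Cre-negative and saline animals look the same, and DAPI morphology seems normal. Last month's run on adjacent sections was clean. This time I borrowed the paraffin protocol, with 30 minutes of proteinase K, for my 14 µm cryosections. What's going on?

I can't see the images here, but this sounds like proteinase K overdigestion. Thirty minutes is harsh for 14 µm cryosections and can produce widespread false positives. The matching controls, normal nuclei and clean adjacent sections all argue against real cell death.

The causes to consider, likeliest first, are these:

- The sections were overdigested. Return to last month's protocol, or replace the protease with 0.1% Triton X-100 in 0.1% sodium citrate for two minutes on ice.
- The labeling was too strong or the sections dried. Keep it to 60 minutes at 37 °C in a humid chamber.
- A borrowed solution carried nuclease, or the slides deteriorated in storage. Make fresh buffers, and recut if necessary.

One run should settle it. Process adjacent saline sections with 0, 5 and 30 minutes of proteinase K, alongside a no-TdT control and a DNase-treated positive on its own slide. Signal that rises with digestion implicates the protease step. Signal without TdT means detection background or autofluorescence, while TdT-dependent signal in undigested sections points to labeling conditions, buffers or storage.

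Don't quantify this batch, even in the hypothalamus. TUNEL only catches cells while they are dying, so your better evidence of ablation is a count of orexin-A neurons, with the intermingled MCH neurons as a specificity control.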